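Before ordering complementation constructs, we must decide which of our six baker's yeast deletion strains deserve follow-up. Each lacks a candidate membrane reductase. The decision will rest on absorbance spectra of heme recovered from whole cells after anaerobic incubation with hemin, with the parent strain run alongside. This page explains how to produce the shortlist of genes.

Ordinarily, one would extract the pellets in 40% pyridine and rank their ferrous peaks. That treatment itself adds ferrous signal, probably from leaking cell contents, so a defective mutant could look normal and its gene be dropped.

1. Rerun any samples extracted that way, because the bias has no known correction and may differ between strains.
2. Exclude oxygen and ferricyanide, since both erase real reduction.
3. **Give equal-sized pellets 1–2 minutes in 600 µL of 10% pyridine/0.2 M NaOH, then spin at once.** This frees surface heme while limiting damage.
4. Supplement 500 µL supernatant with 125 µL phosphate-buffered saline and 375 µL of 40% pyridine/0.2 M NaOH. This gives 20% without the strong reagent meeting cells.
5. Scan sealed samples four times within 15 minutes. Evidence for these conditions is slim, and upward drift can expose a fragile mutant.
6. Add excess dithionite and calculate 100 × A557 before / A557 after from baseline-corrected spectra, which allows for unequal recovery.
7. Shortlist genes whose deletion reproducibly lowers the slope over several hours. Endpoints mislead because some heme already appears reduced at time zero.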